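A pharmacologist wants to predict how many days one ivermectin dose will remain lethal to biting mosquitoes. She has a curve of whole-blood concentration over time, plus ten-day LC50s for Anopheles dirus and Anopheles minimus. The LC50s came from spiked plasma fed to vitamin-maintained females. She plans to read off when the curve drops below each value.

A female dies naturally with probability b. Otherwise, she faces the drug at concentration C. With slope h, this gives mortality = b + (1 − b) × C^h / (LC50^h + C^h).

At C = 0, only b remains, so controls cannot detect anything that shifts the LC50.

During exponential elimination from concentration C0, time above the LC50 equals half-life × log2(C0 / LC50). A twofold LC50 error therefore moves the prediction by one half-life.

Plasma raises the An. dirus LC50 relative to whole blood, making her predicted duration too short. It lowers the An. minimus LC50, making that duration too long. No single multiplier fixes both, so she must refit each species using spiked fresh whole blood.

Diet can affect both parameters. Vitamins appear to lower b, but sustained use also raises the An. dirus LC50. She should therefore give 5% multivitamin syrup with 5% sucrose only until 48 hours after emergence, and 10% sucrose thereafter. Support for this schedule is narrow, so she should check both parameters against a sucrose-only group before calculating durations.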